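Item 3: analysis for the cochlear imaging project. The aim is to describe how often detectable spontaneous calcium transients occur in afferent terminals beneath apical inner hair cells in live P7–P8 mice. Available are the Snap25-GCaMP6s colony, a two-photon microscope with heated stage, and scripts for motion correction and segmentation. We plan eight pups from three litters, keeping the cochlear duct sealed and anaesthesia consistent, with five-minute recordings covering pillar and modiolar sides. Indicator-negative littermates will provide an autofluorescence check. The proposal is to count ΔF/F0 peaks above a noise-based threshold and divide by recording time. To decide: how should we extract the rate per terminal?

Snap25 drives the indicator broadly in neurons, so it can label olivocochlear efferents as well as spiral ganglion afferents. At P7–P8 this matters because efferents contact inner hair cells directly and also run among the afferent endings beneath them. A segmentation script could accept an efferent bouton as an afferent terminal, and its transients would be real calcium signals that pass any noise threshold. Indicator-negative littermates cannot reveal the mistake. How much efferents contribute under anaesthesia is uncertain, but position beneath a hair cell does not establish identity.

GCaMP6s also stretches each response over a second or more, merging closely spaced events. That is acceptable when the aim is detectable transients, provided ripples on one decay are not counted repeatedly. Anaesthesia may alter activity, but it is consistent and simply defines the conditions being described. The heated stage limits cooling, and the sealed duct preserves the ionic environment that drives spontaneous activity. Motion correction and the negative littermates address movement and autofluorescence, so these need no additional experiments.

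The one precaution I would add is anatomical. Take a short stack of each field after recording, and accept a terminal only if it ends at the hair cell base and continues into a radial fibre heading towards the modiolus. Exclude varicosities on spirally running fibres and any profiles that cannot be traced. This reduces the efferent risk without eliminating it. Draw regions from the averaged image so that visible but quiet terminals remain in the sample.

For each accepted terminal, calculate ΔF/F0 against a running low-percentile baseline and count peaks whose height and prominence both exceed one fixed multiple of that trace's noise. Divide by usable recording time, retaining zero counts. Summarize these rates within each pup, showing pillar and modiolar sides and marking litter, and report detectable transients per minute in morphologically identified afferents, with the eight pups as the replicates.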